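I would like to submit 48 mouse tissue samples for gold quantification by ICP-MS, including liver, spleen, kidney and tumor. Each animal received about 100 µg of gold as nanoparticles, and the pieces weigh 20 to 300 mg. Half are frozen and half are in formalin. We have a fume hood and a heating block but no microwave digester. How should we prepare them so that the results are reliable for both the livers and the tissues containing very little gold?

A heating block is sufficient. I would digest with nitric acid and then add hydrochloric acid, because nitric acid alone won't dissolve gold. Confirm the final acid mix with the facility first, and trial it on spare tissue.

- Record wet weights and use loosely capped, acid-rated digestion tubes. Digest small pieces whole, and take 50 to 100 mg of liver. Homogenize tumors before subsampling, since uptake is patchy, and keep whole-organ weights for percent injected dose.
- In the hood, add 1 to 2 mL of trace-metal grade nitric acid, leave overnight, then heat gradually to 90 to 95 °C for about two hours. If material remains, cool, add 0.5 mL of 30% hydrogen peroxide dropwise, and reheat.
- Reduce to about 0.5 mL without drying. Cool, add 1.5 mL of hydrochloric acid, and heat at 80 °C for an hour. This forms aqua regia, so never seal the tubes. Redigest anything cloudy or fatty, or ask the facility to microwave it.
- Make up to 10 to 25 mL by weight. Further dilutions should retain about 2 to 5% hydrochloric acid to keep gold dissolved.
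- Include at least three reagent blanks, untreated tissue, tissue spiked with your particles at low and high levels, and the dosing suspension. Aim for 85 to 115% recovery.

Liver and spleen may contain tens of µg per gram or more, and will often need another 10 to 100-fold dilution. Keep low-gold samples minimally diluted, and cut, digest and run them first, using separate tools. Gold lingers in the instrument, so request a hydrochloric acid and thiourea rinse, with blanks after high samples.

Formalin-fixed pieces digest the same way after blotting, but fixation changes their weight, so compare like with like where possible. Submit some used and fresh fixative to check for gold loss, and have the facility handle those liquids, since formalin can react violently with nitric acid.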